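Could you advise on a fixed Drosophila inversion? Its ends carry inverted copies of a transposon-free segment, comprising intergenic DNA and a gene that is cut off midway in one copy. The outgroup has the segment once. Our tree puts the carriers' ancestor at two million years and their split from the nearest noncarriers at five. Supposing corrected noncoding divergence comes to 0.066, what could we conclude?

Mobile repeats, with histories of their own, are the customary worry, but your segment contains none.

You are borrowing the age of a duplication for a rearrangement, which overstates it whenever the copying came earlier. An inversion breaking between old tandem genes leaves opposed copies at its ends, even with a single-copy outgroup, and this is too common to wave away. Divergence then gives only an approximate maximum.

That history typically leaves two complete genes, and can give a date older than the species distribution allows. You have shared intergenic DNA and a truncated gene, as expected when repair of staggered breaks copies an arbitrary stretch during inversion. So calculate as usual: 0.066 divided by twice 0.011 per site per million years gives three million years. That lies inside your two-to-five bracket, so report it, with its uncertainty, as the inversion's age.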